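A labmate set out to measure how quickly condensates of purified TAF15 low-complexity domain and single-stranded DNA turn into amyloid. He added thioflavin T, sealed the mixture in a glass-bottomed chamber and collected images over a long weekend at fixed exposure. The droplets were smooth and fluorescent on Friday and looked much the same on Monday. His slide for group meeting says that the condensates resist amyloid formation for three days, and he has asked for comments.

Condensates can fluoresce with thioflavin T before they contain any fibrils, and can look just as round and bright after the sample has formed amyloid. The early glow probably comes from viscosity restricting the dye's rotation. His slide should therefore say only that the droplets' appearance did not change.

To get a time, he should follow the fluorescence of the entire sample. A sealed plate with 10–20 µM dye, read at 440 nm excitation and 485 nm emission every quarter of an hour from mixing, is a good start. Temperature and agitation must be consistent, and preformed fibrils must not saturate the detector. The blank he subtracts needs both dye and DNA, since nucleic acid can light up the dye. A condensing variant without the fibril core would be a useful drift control, even if its droplets stain.

Each trace that rises clearly beyond drift is scaled as f(t) = (F(t) − F0)/(Fplateau − F0), with F0 the signal of newly formed condensates. He should report when f crosses 0.5 across independent preparations. This is the midpoint of the signal, and not necessarily of protein conversion. Traces with two steps get a half-time for each, those without a plateau need more time, and flat ones are reported as "no conversion detected".

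He should then examine fresh and aged aliquots by negative-stain electron microscopy. New, unbranched fibrils together with a lasting bulk rise establish conversion, even if the droplets never brighten or detergent dissolves the fibrils. Added seeds should bring the half-time forward, and fibrils should also appear without dye.

Constant brightness rests on limited visual evidence, so he should check his images against the curves. Bulk readings will not reveal where fibrils grow, weakly staining fibrils need an electron microscopy time course, and a claim of cross-β structure needs diffraction or a solved structure.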